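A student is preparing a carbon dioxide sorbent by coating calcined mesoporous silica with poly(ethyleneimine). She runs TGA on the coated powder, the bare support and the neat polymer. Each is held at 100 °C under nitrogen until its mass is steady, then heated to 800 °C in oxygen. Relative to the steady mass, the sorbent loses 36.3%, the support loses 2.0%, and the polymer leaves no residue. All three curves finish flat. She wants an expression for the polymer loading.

Calculate the loading directly from the TGA losses, with the ordinary correction for the support. That approach can mislead when a polyamine sits on oxidized carbon nanotubes, because the tubes appear to burn with their coating and are counted as polymer. Here the support is silica, which is already fully oxidized and cannot burn, whatever covers it.

The expression follows from tracking each component.

1. Define the starting mass. Let m be the steady mass after the 100 °C hold. This choice matters because the polymer takes up water and carbon dioxide from room air, and both would otherwise be counted as coating.

2. Divide that mass into its parts. If w is the polymer fraction, the pan holds wm of polymer and (1 − w)m of silica.

3. Assign the polymer's loss. It burns away completely, so it contributes wm. The flat end of the sorbent's curve indicates that burning has finished.

4. Assign the support's loss. Silica gives off a little water as its surface hydroxyl groups condense. If the bare support loses a fraction b over the same interval, its contribution is b(1 − w)m.

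5. Add the contributions and divide by m. The sorbent's fractional loss is L = w + b(1 − w).

6. Collect the terms in w to obtain L − b = w(1 − b), and therefore w = (L − b)/(1 − b).

7. Insert the readings. With L = 0.363 and b = 0.020, w = 0.343/0.980 = 0.350.

8. Check the arithmetic against the residue. A silica fraction of 0.650 that retains 98.0% of its mass leaves 63.7% of the sample, matching the 36.3% loss.

The student should report 35.0% polymer by dry mass, or 350 mg per gram of sorbent, and repeat the run to estimate its precision. Any effect of the coating on the silica's water loss only alters an already small correction.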